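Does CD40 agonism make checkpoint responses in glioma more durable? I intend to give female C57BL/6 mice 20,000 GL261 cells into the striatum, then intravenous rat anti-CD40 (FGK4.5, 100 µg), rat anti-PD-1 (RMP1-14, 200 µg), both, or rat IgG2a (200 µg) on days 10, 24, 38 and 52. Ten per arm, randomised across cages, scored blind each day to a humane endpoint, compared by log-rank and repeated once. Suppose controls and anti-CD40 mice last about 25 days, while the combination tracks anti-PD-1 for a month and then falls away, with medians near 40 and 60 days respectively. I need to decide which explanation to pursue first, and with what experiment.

Imagine you spend a year on CD40-driven immune suppression and it leads nowhere. The step your controls could not see is whether the combination mice still had anti-PD-1 in them. Both drugs are rat IgG2a, and you give them a fortnight apart, much like a prime and boost. CD40 agonism is a strong adjuvant, so it could raise mouse anti-rat antibodies that clear both. The isotype arm has no benefit to lose, and the monotherapy arm lacks the adjuvant.

To explain your curves, this would have to remove most exposure from day 24 onwards. That is quite plausible: fourteen days is enough for an IgG response, and early tracking followed by decline fits a working first dose and ineffective later ones. Sensitised mice could also suffer anaphylaxis on intravenous redosing, so check whether deaths cluster just after days 24 and 38, and whether those animals had large tumours.

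True antagonism, through overstimulated T cells or suppressive B or myeloid cells, remains possible, but survival cannot distinguish it from drug loss.

I would pursue anti-rat antibodies first. Bleed satellite mice on anti-PD-1 alone or the combination before, one day after and a week after the day 10 and 24 doses. Measure anti-rat IgG, free anti-PD-1 by PD-1 capture (total rat IgG would count both drugs), and T-cell receptor occupancy. I expect higher titres and faster drug loss with the combination. If so, repeat survival with murinised antibodies of suitably matched Fc function. Pursue biological antagonism if the deficit persists at equal exposure.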